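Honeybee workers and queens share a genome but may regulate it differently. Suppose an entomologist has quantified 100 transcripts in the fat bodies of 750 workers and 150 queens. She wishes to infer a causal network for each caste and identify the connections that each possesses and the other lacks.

The caste whose unique edges are sought determines the resampling. Let f be the fraction of refitted networks containing an edge. For worker-only edges, bootstrap each caste at its own size and rank by f(workers) − f(queens). Balancing the numbers seems fairer, since larger samples reveal more weak shared edges, but the lost power usually outweighs the benefit.

For queen-only edges, repeatedly draw 150 workers without replacement and rank by f(bootstrapped queens) − f(subsampled workers). Detection in queens is untouched, and ranking accuracy, measured by AUROC, is typically as good or better.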